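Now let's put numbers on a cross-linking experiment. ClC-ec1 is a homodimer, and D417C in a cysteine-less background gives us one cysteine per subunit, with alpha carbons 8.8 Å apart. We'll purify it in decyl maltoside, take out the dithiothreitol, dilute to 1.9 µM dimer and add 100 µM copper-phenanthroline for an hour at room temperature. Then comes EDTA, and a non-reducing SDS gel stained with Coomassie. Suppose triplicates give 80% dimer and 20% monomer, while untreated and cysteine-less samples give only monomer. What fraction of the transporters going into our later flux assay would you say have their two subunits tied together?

We notice that 8.8 Å exceeds the roughly 4 to 7 Å between alpha carbons in a disulfide, so could the band instead come from links between separate transporters? That is unlikely. Ordinary protein motion can close a few ångströms within an hour, and the neighbouring cysteine has an effective concentration of roughly millimolar or more, against micromolar for those on other dimers. Coomassie reports protein mass, and each transporter contributes the same mass whether it runs as one dimer or two monomers, so we need no factor of two. With both controls running as monomer, we conclude that about 80% of the transporters have their subunits tied together.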